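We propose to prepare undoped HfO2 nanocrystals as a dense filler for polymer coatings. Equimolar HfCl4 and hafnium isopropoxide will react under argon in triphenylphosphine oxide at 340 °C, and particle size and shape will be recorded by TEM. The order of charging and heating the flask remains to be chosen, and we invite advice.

Order can matter when reactants warmed together crystallise differently from those introduced hot. In trioctylphosphine oxide it does: a gradual ramp gives monoclinic rods, probably through early nucleation, while dropping premixed solids in at 340–390 °C gives tetragonal dots, slightly smaller when hotter. That effect needs a medium in which the two routes lead to different particles.

The proposed solvent is triphenylphosphine oxide, where this dependence is absent. It gives monoclinic prisms, and hot addition makes essentially no difference to their size or shape. Nothing in the proposal calls for another phase. I recommend the conventional procedure: combine the ingredients at low temperature, ramp to 340 °C under argon, hold, wash, and image as planned.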